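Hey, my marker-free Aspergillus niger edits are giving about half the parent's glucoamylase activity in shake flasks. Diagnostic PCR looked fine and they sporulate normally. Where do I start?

Start by rerunning the parent and three independent edits in triplicate, from fresh spores at about a million per mL in the same maltose medium. Sample on days 2 to 5 and record activity, dry weight, pH and pellet size. I'd consider these causes, in order:

- The strains may grow differently despite sporulating normally. If you recycled pyrG, they may still be auxotrophs, so add 10 mM uridine to all flasks or restore pyrG. Normal activity per gram of biomass points to growth, while larger pellets call for adjusting the inoculum or adding talc.
- The edit itself may lower expression, especially if all clones agree. Sequence the whole locus, since diagnostic PCR misses small changes and a leftover loxP site or other scar near a promoter can matter. Repair it, or complement the edited gene to test the link.
- Transformation may have caused unrelated damage, especially if clones differ. Purify single spores and choose another clone. If the parent has multiple glaA copies, check for copy loss by qPCR.

Run the supernatants on SDS-PAGE too. A weaker glucoamylase band with low glaA mRNA suggests expression or copy number, whereas normal mRNA suggests secretion or proteolysis. Desalt samples if your assay measures glucose, because leftover sugar skews it. If nothing explains the loss, sequence the parent and two edits.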